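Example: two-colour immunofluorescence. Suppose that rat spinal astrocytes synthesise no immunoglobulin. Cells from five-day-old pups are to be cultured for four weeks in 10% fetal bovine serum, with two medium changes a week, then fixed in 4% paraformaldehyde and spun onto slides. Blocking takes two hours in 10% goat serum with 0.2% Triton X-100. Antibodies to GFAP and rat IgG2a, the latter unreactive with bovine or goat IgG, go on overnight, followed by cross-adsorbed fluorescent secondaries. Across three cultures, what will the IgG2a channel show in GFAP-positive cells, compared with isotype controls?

If the astrocytes make no immunoglobulin, a specific signal would require rat IgG2a acquired from somewhere else. Five-day-old pups do carry maternal IgG, and cells exposed to blood during dissection could take some up. The question is whether it could still be there at fixation.

That exposure is brief and is followed by four weeks without rat serum. Even if each of the roughly eight medium changes left a tenth of the old medium behind, free antibody would be diluted about a hundred-million-fold. Internalised IgG is generally degraded or released over hours to days, and cell division dilutes any remainder. Antibody captured during isolation will therefore be far below detection.

The IgG that the cells meet later is bovine, from the medium, or goat, from the block, and the primary antibody recognises neither. Cross-adsorbed secondaries keep the GFAP antibody from being reported in the wrong channel. What remains is fixation-related autofluorescence and slight nonspecific binding, both of which the isotype controls share when used at the same concentration and imaged with the same settings.

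In all three cultures, the astrocytes will show clear cytoplasmic GFAP staining, while their IgG2a channel will show only faint background, indistinguishable from the isotype controls.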